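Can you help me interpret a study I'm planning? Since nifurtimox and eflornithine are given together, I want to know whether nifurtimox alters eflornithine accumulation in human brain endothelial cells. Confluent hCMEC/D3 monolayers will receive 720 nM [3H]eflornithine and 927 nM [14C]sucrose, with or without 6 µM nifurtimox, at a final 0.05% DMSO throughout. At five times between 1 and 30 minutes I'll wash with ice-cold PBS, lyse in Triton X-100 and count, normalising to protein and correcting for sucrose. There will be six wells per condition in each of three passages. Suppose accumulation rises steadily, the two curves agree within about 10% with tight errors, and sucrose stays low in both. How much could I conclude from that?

Let's put the two arms side by side and ask what differs besides nifurtimox. DMSO is matched, but would its effect really cancel? It might not if it made membranes leaky or suppressed the carrier enough to hide an interaction. At 0.05%, though, we are well below the percent levels usually needed for that, and steadily rising eflornithine with low sucrose indicates intact cells with working uptake.

Next we check the sucrose correction. Sucrose may not track extracellular eflornithine perfectly, and some carbon-14 counts spill into the tritium window. A large shared background could compress a real difference, but with low sucrose and standard dual-label counting, that background is small. It would have to dominate the signal to hide a substantial effect, which doesn't fit the rising curves.

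So we could conclude that 6 µM nifurtimox has no appreciable effect on accumulation of 720 nM eflornithine in hCMEC/D3 cells over 30 minutes, with changes much beyond about 10% excluded to the extent that the confidence interval shows. That is a useful negative result for acute net accumulation at these concentrations. Transport across the barrier, prolonged exposure and the much higher eflornithine concentrations in patients remain separate questions.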